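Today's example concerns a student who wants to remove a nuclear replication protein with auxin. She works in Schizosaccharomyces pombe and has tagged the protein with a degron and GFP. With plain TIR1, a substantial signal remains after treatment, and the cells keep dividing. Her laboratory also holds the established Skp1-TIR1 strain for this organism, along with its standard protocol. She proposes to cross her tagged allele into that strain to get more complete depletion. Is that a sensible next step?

A depletion curve reflects how the receptor works with the host's own degradation machinery, so a ranking of receptors belongs to the species in which it was obtained. TIR1 has to join a ubiquitin ligase through Skp1, and tethering the two is meant to help that assembly.

When does this reasoning mislead us? It does so in Saccharomyces cerevisiae, where fusing Skp1 to rice TIR1 can slow degradation while better preserving the uninduced protein. A student there who wanted speed would begin with plain TIR1 and accept some basal loss.

But our student works in fission yeast, and she is using the design established for it. In that organism, the fusion improves depletion. The budding yeast caution gives her no reason to change course.

So she should make the cross and follow the standard protocol. As in any degron experiment, she checks that the tagged cells behave normally without auxin, adds auxin alongside a solvent control, and follows the signal until it levels off. Then she scores replication. Her proposal is sound.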